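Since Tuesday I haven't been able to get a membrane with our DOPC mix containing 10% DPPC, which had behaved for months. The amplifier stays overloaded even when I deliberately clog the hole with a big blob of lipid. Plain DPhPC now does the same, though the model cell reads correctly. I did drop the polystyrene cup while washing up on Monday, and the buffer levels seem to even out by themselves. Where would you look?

I'd look at the cup, which almost certainly cracked on Monday. An overload with the hole plugged means current has another route, and the levels evening out suggests buffer does too. The model cell clears the amplifier, and DPhPC failing as well clears your mix.

Swap in a spare cup, primed as usual, and clog the hole. The current should fall to nearly zero, and you can go straight back to painting. To confirm the crack, dry the outside of the old cup, plug the aperture, fill it with buffer and stand it on tissue for ten minutes. Check the base and the thin wall around the aperture under a dissecting microscope, though a hairline crack can conduct without visibly dripping.

If a good cup overloads too, look for spilled buffer or salt crust linking the two sides, around the cup rim, electrode leads or headstage connector. Rinse the chamber and holders with distilled water and dry everything well. Lifting one electrode out of the bath should end the overload. If it doesn't, the short is in the leads or holder.

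I'd replace a cracked cup, because glue and grease repairs tend to leak again and contaminate membranes. Check the new aperture diameter, since a different size will change the capacitance you expect.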